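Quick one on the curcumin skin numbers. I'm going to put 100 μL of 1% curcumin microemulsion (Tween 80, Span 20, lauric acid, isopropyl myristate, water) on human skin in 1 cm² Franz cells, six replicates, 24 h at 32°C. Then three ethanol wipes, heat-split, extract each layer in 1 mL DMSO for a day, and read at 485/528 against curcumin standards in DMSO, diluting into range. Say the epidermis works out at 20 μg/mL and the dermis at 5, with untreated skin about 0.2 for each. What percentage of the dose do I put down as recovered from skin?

I'll take the dose first. At 1% w/v, 100 μL contains 1,000 μg of curcumin. With 1 mL per extract, and assuming the quoted concentrations are already corrected for dilution, I get 20 μg in epidermis and 5 μg in dermis. Subtracting untreated skin leaves 19.8 and 4.8 μg.

Untreated skin doesn't control for the vehicle, so could that be adding fluorescence? None of these ingredients has a strong chromophore at 485 nm. Surfactant impurities or extra material extracted from treated skin might contribute a little, but even tripling the background in both layers would remove only another 0.8 μg, or 0.08% of the dose. It would take many times the skin's own signal to matter.

I also wonder whether the extracts match the DMSO standards, since water reduces curcumin's fluorescence. The epidermis brings very little water, while the dermis might bring roughly a tenth of a millilitre. Further dilution in DMSO reduces that mismatch, and even a 20% underestimate in the dermis would change the total by only about 0.1 percentage point.

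Then there is surface residue, since 1% of the dose left behind would add 10 μg. Three ethanol wipes are a reasonable way to remove it, as curcumin dissolves in ethanol. Some may remain in furrows, and some may be drawn out of the outer stratum corneum. That would matter more for a claim about delivery to living epidermis than for the amount recovered from washed skin.

I would put down about 2.5% of the applied dose recovered from skin: 24.6 μg per cm², made up of about 2.0% in epidermis, including stratum corneum, and 0.5% in dermis.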